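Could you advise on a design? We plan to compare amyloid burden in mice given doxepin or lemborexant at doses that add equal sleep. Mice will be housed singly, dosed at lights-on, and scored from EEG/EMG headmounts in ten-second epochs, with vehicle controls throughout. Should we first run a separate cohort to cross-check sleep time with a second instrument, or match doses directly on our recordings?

Matching two treatments on one readout makes me ask what else could raise it. If either treatment boosts an unrelated contributor, its effect looks too large. Total LysoTracker Deep Red fluorescence, for instance, can make a tumour spheroid look more stressed merely because it contains more living tissue.

With your drugs, that trouble arises in piezoelectric cages. They overestimate sleep especially under doxepin, probably by counting quiet wakefulness, so equal gains there can conceal unequal sleep and wrongly acquit duration.

But that requires sleep to be inferred from stillness and breathing. Your headmounts read brain activity and muscle tone, which distinguish a resting mouse from a sleeping one. Skip the extra cohort and match directly on total and NREM sleep, accepting the doses when the confidence interval for their difference is confined to values small relative to the gain.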